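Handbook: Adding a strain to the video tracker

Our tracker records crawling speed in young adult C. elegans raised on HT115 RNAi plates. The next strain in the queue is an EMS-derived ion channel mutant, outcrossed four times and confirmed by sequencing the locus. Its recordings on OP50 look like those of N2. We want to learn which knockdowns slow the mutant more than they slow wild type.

1. Obtain an independent allele of comparable strength, preferably made by CRISPR in our N2. Sequencing one locus leaves other mutations unseen, and OP50 can keep them nearly silent. The background copper-importer mutation (*chca-1*) in RB2355 impairs growth and movement on HT115 without any RNAi.
2. Bleach several outcrossed lines, the independent allele and N2 onto OP50 and, separately, pure empty-vector HT115. Never chunk, because even 1% OP50 can mask a defect.
3. Time growth to mid-L4 in three replicates of over 50 worms, allowing at least five days. Then track stage-matched adults, so that immaturity is not recorded as sluggishness.
4. Accept homozygous lines that match the independent allele on HT115. If only the EMS lines are slow, suspect their background, even if all are affected, since linked mutations often survive outcrossing.
5. Compare each knockdown with its own genotype on empty vector, and repeat hits with the second allele to exclude background effects.

This precaution rests on one gene in one stock, so only these plates will tell you whether yours is affected.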